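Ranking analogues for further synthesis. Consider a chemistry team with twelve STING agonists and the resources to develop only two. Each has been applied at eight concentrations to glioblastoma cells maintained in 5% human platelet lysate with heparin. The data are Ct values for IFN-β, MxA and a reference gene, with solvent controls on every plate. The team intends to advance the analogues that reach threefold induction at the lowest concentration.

A fold threshold depends on its denominator. For added signal S and baseline B, fold change is 1 + S/B, so quadrupling B would turn ninefold induction into threefold. Platelet lysate can raise B by activating interferon signalling itself, and even 2.5% can leave IRF3 and STAT1 phosphorylated. It might also exaggerate some responses, so no correction factor can rescue the ranking.

First adapt the cells to 10% fetal bovine serum (FBS) without heparin, trying two or three passages. Compare them with parallel lysate and FBS-plus-heparin cultures, unstimulated, at equal density and at the assay timepoint. Measure phospho-STAT1, total STAT1, IFN-β and MxA in three independent cultures. Calculate 2^(−ΔΔCt) against the FBS vehicle throughout, because giving each medium its own reference conceals the shift.

When the FBS baseline is low and stable, and interferon and transfected poly(I:C) produce clear responses, repeat the curves in one FBS lot and rank those. Evidence for the lysate effect is limited, and its impact on rankings is inferred. If baselines are equally low and responses similar, the original ranking can stand.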